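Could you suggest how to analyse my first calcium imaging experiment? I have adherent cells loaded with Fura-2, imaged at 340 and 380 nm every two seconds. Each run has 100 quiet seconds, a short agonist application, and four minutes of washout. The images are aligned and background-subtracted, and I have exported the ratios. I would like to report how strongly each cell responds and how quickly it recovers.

Plan to remove drift first. Your two channels may fade unequally, so simply subtracting the starting ratio can distort amplitudes and especially recovery times.

Fit D(t) = a·exp(−bt), with b free to take either sign, to the field-averaged ratio from those first 100 seconds. Don't include the end of washout, where lingering calcium would be mistaken for drift. Project the curve over the full run and calculate R(t)·D(0)/D(t) from each cell's ratio R. Once you have checked that nonresponders stay flat, subtract each corrected baseline and take your measurements.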